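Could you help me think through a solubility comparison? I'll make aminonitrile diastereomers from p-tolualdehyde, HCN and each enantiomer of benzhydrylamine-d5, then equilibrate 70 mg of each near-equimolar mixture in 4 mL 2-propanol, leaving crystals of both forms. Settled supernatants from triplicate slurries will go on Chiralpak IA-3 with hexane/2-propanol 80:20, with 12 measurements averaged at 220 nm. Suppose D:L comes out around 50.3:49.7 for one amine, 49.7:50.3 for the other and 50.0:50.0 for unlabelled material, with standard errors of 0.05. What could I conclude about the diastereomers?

With crystals of both forms present at equilibrium, the supernatant composition reflects their solubilities, so a slight imbalance in the starting mixture should not matter. A ratio of 50.3:49.7 corresponds to a solubility difference of about 1.2%, or roughly 30 J/mol at room temperature. That is a plausible size for five deuteriums occupying different crystal environments.

The main concern is whether chromatography can support so small a difference. Tailing, baseline placement or integration could readily shift a peak by 0.3 percentage points. Such a bias, however, should favour the same peak in all three materials. Here the unlabelled sample reads 50.0:50.0 and the labelled samples deviate equally in opposite directions. Each deviation is about six standard errors, and their separation is about eight standard errors of the difference, so noise is also a poor explanation, provided the errors reflect variation between slurries. Both diastereomers carry the same chromophores and the same number of deuteriums, making a 1.2% response difference at 220 nm unlikely.

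A second possibility is epimerization in solution through reversible loss of HCN. In neutral 2-propanol without added base this should be slow, and it would pull the dissolved ratio towards 50:50. It could make the measured difference a slight underestimate, but would not generate the mirrored pattern.

The supported conclusion is that the isotopic diastereomers differ slightly in solubility, by about 1.2% under these conditions. The D aminonitrile is more soluble with the first amine and the L aminonitrile with the second. These two more soluble compounds are enantiomers of each other, so the reversal is exactly what symmetry requires. The less soluble partner, L for the first amine and D for the second, would be expected to accumulate in the solid under epimerizing conditions, although the measurement does not identify the packing interaction responsible.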